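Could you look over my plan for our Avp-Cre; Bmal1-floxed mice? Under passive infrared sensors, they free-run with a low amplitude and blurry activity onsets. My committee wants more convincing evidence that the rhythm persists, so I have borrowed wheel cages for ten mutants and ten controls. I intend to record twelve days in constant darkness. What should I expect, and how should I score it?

Expect most mutants to lose their running rhythm after about 10–20 dark days, even though weak infrared rhythms usually persist. Wheels may therefore give you less convincing rhythms, and twelve days could hide the decline.

Extend darkness to four weeks and leave the infrared sensors running. Apply chi-square periodograms to each mouse's first and last weeks separately, then report the fraction rhythmic by assay and week. Confirm that controls pass and mutants still run enough to score. Reports from different labs conflict, so use these paired records to test the prediction.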